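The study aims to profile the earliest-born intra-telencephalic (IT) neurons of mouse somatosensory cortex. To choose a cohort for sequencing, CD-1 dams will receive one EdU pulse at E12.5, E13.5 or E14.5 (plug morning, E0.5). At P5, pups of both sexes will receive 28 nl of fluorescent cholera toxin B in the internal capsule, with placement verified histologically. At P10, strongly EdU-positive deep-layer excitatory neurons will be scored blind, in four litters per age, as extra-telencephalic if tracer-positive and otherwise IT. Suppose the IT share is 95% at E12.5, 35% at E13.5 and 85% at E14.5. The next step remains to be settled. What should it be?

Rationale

The choice of cohort depends on whether tracer-negative really means IT at each birthdate. Taken literally, the figures describe an early IT wave, an extra-telencephalic interval and a return to IT production. The last two fit the usual progression from layer 5b to more superficial neurons. The first is surprising, because E12.5 normally yields mostly subplate and layer 6 cells, many of which project to thalamus.

Label dilution is an unlikely explanation, since scoring only strongly EdU-positive nuclei largely excludes cells born several divisions later. Variation in mating time could blur adjacent cohorts, but would hardly produce a sixty-point reversal across four litters per age. Wholesale injection failure is also unlikely, given verified placement and labelling of 65% of the E13.5 cohort.

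That success, however, establishes sensitivity only for the neurons born then. Classification by exclusion assumes that every extra-telencephalic class takes up tracer equally well. Cholera toxin B enters terminals and damaged axons more readily than intact passing fibres, and 28 nl covers only part of the capsule. Such a deposit could catch descending layer 5 bundles while missing corticothalamic fibres, whose routes diverge and whose thalamic arbors are still immature at P5. Subplate cells with local projections would also be negative. Each miss becomes an IT call, and these errors would concentrate at E12.5. Neither blinding nor correct placement would expose them.

The next step should therefore be to establish the identity of the E12.5 tracer-negative cells before sequencing. Spare P10 sections from all three ages should be stained for FOG2 to identify corticothalamic neurons and complexin 3 to identify subplate, with strong SATB2 in cells lacking both, and lacking high CTIP2, supporting IT identity. Most of the apparent early IT population will probably prove corticothalamic or subplate, although a real minority may remain. Sequencing should then use the earliest cohort containing a substantial, positively identified IT population.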